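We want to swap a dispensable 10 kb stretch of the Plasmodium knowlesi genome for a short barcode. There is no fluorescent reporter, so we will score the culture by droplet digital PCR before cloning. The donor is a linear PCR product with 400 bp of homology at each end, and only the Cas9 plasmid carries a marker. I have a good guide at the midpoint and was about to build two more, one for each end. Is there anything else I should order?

Order primers for arms of at least 800 bp, and hold off on the extra guides. With 5 kb between the cut and each arm, doubling your homology should raise the edited share roughly fourfold, to around half. Distance costs surprisingly little, probably because this parasite lacks canonical end joining and unrepaired cells drop out of the population. That holds whichever instrument does the counting.

1. Attach the longer arms to the barcode in turn, using nested primers.
2. Transfect with the midpoint guide, select, and give the culture two to three weeks.
3. Quantify a target inside the deleted stretch against a single-copy reference elsewhere. Estimate the edited share as p = 1 − target/reference, normalising that ratio to the parental line. Counting the barcode alone could include leftover donor.
4. Pick at least ln(0.05)/ln(1 − p) clones for a 95% chance of success. Near one half, 8 to 12 leaves spares.
5. Verify both junctions and loss of the stretch.

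My estimate comes from limited reporter data, so let your droplet result set the screen size.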